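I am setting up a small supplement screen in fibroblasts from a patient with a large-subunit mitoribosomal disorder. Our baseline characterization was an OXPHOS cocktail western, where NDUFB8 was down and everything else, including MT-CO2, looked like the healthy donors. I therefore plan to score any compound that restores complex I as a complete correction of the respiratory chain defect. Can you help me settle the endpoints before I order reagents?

Establish complex IV status first, or your "complete corrections" may leave a second defect untouched. Cells with impaired mitoribosomes sometimes keep normal MT-CO2 levels while losing complex IV function.

Assay complex IV activity in untreated patient and donor cells, and probe a separate blot for the nuclear-encoded subunit COX4, normalizing to total protein. If activity is below the reference range or COX4 is consistently below the donor range, require hits to restore that readout too. Drop complex IV only if activity and several subunits are normal. MT-CO2 cannot report recovery when it starts at donor levels.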